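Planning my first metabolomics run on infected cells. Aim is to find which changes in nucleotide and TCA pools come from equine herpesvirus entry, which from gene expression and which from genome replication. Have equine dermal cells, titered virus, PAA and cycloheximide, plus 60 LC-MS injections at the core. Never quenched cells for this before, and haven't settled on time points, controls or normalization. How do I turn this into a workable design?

I would use six conditions, two times and four independent infections, giving 48 samples and leaving 12 injections for pooled QCs, blanks and standards. Ask whether the core counts each polarity separately.

Use mock and infected cells, each untreated, with cycloheximide or with PAA. Against their matched mocks, changes surviving cycloheximide suggest entry or virion components, and those blocked only by cycloheximide suggest gene expression. Those blocked by PAA suggest replication, late genes or possibly the amount of viral expression, since fewer templates yield less viral RNA. Before assigning these to replication, follow up with a nonreplicating mutant that still transcribes abundantly, if available, comparing total viral RNA across conditions using spike-ins.

- Pilot an MOI of 5 to 10, cycloheximide at 50 to 100 µg/ml and PAA at 200 to 400 µg/ml, starting drugs 30 minutes before infection. Try 3 and 8 hours, adjusting by viral DNA qPCR to bracket replication onset.
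- Use six-well plates with matched confluence, dialyzed serum and mock inoculum prepared like the virus.
- Rinse for seconds with ammonium acetate, add 1 ml of 80% methanol at minus 80°C, and scrape on dry ice. Spin cold and freeze the supernatant. Confirm that this meets local inactivation rules.
- Add labeled internal standards, normalize to cell counts from parallel wells, and request randomized, targeted HILIC runs in negative mode.

Practice quenching one plate at a time, since ATP turns over in seconds. Cycloheximide itself shifts metabolism, so confirm entry effects with UV-inactivated virus. If injections run short, drop a time point before cutting replicates.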